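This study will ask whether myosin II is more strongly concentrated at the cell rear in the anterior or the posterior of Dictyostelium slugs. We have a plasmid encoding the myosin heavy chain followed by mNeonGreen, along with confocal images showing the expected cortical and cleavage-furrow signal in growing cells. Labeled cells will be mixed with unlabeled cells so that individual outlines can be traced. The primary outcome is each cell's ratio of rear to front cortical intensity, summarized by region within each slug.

**Reporter choice.** The existing fusion leaves mNeonGreen's C-terminus exposed, so it may lose most of its fluorescence in slugs despite working during growth. Myosin II accepts an N-terminal tag, and our preferred construct will therefore be mNeonGreen-linker-myosin. We will also build myosin-linker-Achilles as a control and fallback.

**Validation.** Findings on this loss vary among laboratories, and reversal is known to help only with Lifeact. We will therefore compare all three fusions in one vector under coaA, with identical 488 nm imaging settings. Whole, undiluted slugs will be examined first, because scattered cells left visible by a failing reporter can mimic deliberate sparse labeling. Background-subtracted intensities will come from growing cells and both ends of about ten slugs per construct. Retention is defined as the slug median divided by the growing-cell median.

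**Decision rule.** We will reject any construct that retains far less signal than Achilles, forms aggregates, or disagrees with myosin antibody staining. Only a passing construct will be used for mixing and for the paired comparison of anterior and posterior ratios.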